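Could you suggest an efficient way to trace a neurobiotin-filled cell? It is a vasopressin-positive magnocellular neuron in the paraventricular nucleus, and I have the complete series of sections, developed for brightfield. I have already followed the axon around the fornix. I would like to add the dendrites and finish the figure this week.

Leave those remaining processes unnamed for now, because this cell type can have several axon-like outputs that would pass as dendrites. Follow everything from the soma and proximal dendrites to its end. Look for a second axon heading toward the median eminence, long untapering fibers, and extensive fine beaded arbors. Tally independent origins, branches of main axons, and short ambiguous beaded twigs separately. Where staining stops at a myelinated tract, search farther along it and mark any continuation as inferred. The evidence comes from few cells, so verify each origin through focus and call the extras "axon-like."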